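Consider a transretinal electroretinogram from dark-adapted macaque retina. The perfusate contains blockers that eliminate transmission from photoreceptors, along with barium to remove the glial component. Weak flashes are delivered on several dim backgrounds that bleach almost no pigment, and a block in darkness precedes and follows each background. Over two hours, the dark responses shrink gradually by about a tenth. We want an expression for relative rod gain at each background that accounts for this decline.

Write measured gain as M(I,t) = a(t)G(I), where a(t) describes preparation drift and I is the background. Dividing by dark gain cancels a(t), provided G(0) is repeatable.

That condition fails in On parasol cells, whose circuit suppresses dark responses according to light history. Here, synaptic blockade isolates the rods, upstream of that suppression, so ordinary dark normalization holds.

Interpolate between the settled dark blocks on either side to estimate M(0,t). Then calculate M(I,t)/M(0,t) = G(I)/G(0), which is the relative gain with the drift removed.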